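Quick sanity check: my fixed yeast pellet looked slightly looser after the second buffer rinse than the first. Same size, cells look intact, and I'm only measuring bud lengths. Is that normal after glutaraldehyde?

Yes, that's normal. Fixed yeast often pack a little differently as the medium and fixative wash out, and with intact cells and a pellet of the same size, your bud lengths should be unaffected. Carry on, and pipette off the supernatant gently so you don't lose cells. If the pellet starts to slide, just spin for another minute or two.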